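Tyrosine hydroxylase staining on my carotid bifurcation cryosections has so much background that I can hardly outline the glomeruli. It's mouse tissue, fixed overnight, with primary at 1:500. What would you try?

If your primary is a mouse antibody, I'd suspect the secondary is binding endogenous IgG. Assuming fluorescence, compare unstained and secondary-only sections.

- If only the secondary-only section is bright, switch to rabbit anti-TH or block with anti-mouse Fab fragments.
- If both glow, it's autofluorescence. Use a far-red secondary, then 0.1% Sudan Black B in 70% ethanol for ten minutes if needed, checking that it adds no far-red haze.
- If both are clean, try primary at 1:1,000 and 1:2,000 overnight at 4°C, blocking with 10% donkey serum and 0.3% Triton.

For new tissue, perfuse out the blood and fix for just two hours in 4% PFA. The neighboring superior cervical ganglion makes a handy positive control.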